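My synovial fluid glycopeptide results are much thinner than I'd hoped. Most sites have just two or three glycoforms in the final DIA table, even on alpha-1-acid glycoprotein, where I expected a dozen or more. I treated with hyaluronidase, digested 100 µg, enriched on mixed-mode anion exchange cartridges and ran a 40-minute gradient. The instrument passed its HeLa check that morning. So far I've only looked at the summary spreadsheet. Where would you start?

I'd start with the library and filtering, since my best bet is that the glycoforms were measured but never reached the table. Open one raw file, find a reported alpha-1-acid glycoprotein glycopeptide, and extract the precursor masses of its missing sialylated and fucosylated forms, plus oxonium ions at m/z 204.087, 274.092 and 366.140. Look several minutes either side, because sialylation shifts retention.

1. If the forms are present and fragmented, suspect the analysis. Compare any DDA identifications, the library, unfiltered report and summary to see where they disappear. Include tri- and tetra-antennary glycans with up to four sialic acids, and relax any completeness filter while keeping 1% FDR. If you used FragPipe 22.0's default glyco-N-DIA workflow, only glycans with UniMod identifiers reach the library, however many runs or glycans you add. If yours vanish there, try a builder that accepts arbitrary masses and check whether they return in the final table. With narrow windows, searching the DIA files directly in Byonic may also identify them.
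2. If precursors are present but fragments are poor or absent, suspect acquisition, which HeLa doesn't test for glycopeptides. Extend the windows to about m/z 1,800 and try stepped HCD at 20/30/40. For weak, crowded signals, use a 90 to 120 minute gradient.
3. If highly sialylated precursors are absent, suspect the preparation. They can stick to anion exchangers, so try a second elution with 50% acetonitrile and 1% TFA. Dry without heat, as warm acid removes sialic acid.

If it remains unclear, run a digest of commercial alpha-1-acid glycoprotein by DDA before and after enrichment. Losses would justify trying HILIC, while good recovery points towards building a deeper library from your fractionated sample pool, once you've ruled out losses at export.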